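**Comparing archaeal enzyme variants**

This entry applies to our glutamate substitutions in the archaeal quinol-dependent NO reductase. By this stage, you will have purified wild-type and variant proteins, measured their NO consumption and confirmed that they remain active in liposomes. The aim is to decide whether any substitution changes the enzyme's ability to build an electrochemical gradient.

1. **Screen the ionophores on every protein in detergent.** Under working conditions, find f = rate with additive / rate with solvent for each compound and the combination. Valinomycin inhibits at least one related enzyme, and ours may or may not share that sensitivity.

2. **Uncouple fresh vesicles with a protonophore only.** Try 10 µM CCCP, provided f is near 1. The familiar valinomycin-first routine can mask stimulation, and later additions do not remove the inhibitor.

3. **Take separate traces to exhaustion.** Calculate uncoupled rate / coupled rate at matching NO, usually 5–10 µM, because excess NO can selectively lower the numerator.

4. **Check the donor.** Use a second system and a non-electrogenic NO reductase, since donor chemistry can create gradients.

5. **Co-reconstitute an aa3-type oxidase.** Divide the NO ratio by the oxygen ratio, so that a leaky batch is not mistaken for a defective variant.

6. **Follow up ratios near 1 with a voltage measurement.** A variant limited by a gradient-insensitive step may still transfer charge.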